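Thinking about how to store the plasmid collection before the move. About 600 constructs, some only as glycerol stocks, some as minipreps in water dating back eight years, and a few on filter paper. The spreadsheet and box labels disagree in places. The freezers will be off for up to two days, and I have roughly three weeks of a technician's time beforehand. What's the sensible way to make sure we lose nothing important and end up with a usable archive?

I'd keep the glycerols frozen and build a backup DNA archive, which will survive two days warm. Three weeks won't cover regrowing and verifying all 600, so triage.

1. Spend days 1 to 3 photographing boxes, assigning unique IDs and recording label conflicts without overwriting either version. Have owners flag what is irreplaceable or in use.
2. Rescue glycerol-only constructs first. Scrape them while frozen, streak on selection, then grow in deep-well blocks for minipreps and duplicate 20% glycerol stocks. Use 30°C for repeat-containing plasmids.
3. Aliquot existing minipreps, adding a tenth volume of 10x TE. Old DNA usually still transforms, so retransform only the important ones, resuspending dried tubes first.
4. Elute half of each important paper spot in 30 µl TE and transform. Keep the rest dry.
5. Send priority and disputed constructs for whole-plasmid sequencing by the end of week two, leaving time for repeats. Mark everything else unverified.
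6. Store two sets in barcoded screw-cap tubes, one in another building, with DNA at minus 20°C and cells at minus 80°C.

For the move, borrow space in a running freezer. Otherwise, allow about 5 to 10 kg of dry ice per insulated shipper per day, kept ventilated. Reload only once the freezers are at temperature, and keep every original until its replacement checks out.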